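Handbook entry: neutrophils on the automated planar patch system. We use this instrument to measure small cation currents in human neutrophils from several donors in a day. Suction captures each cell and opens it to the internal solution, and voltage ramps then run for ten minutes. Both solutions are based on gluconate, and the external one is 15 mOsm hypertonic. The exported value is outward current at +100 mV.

Dialysis activates neutrophils' "swelling-activated" anion current even in hypertonic solution, and gluconate carries it, inflating the exported value.

1. Put 100 µM NPPB in every external solution, because chloride replacement leaves part of this current.
2. Check NPPB against your target first, ideally in perforated cells, because it can affect cation channels.
3. If it interferes, obtain access with amphotericin instead of rupture, which keeps the anion current essentially absent.
4. Switch pilot wells to chloride, matching free divalents and correcting junction potentials. Extra outward current reveals incomplete suppression.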